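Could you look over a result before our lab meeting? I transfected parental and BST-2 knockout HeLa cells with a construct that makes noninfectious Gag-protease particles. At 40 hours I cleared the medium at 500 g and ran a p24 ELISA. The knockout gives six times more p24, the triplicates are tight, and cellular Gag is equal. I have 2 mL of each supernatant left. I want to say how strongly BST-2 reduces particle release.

Calling this a sixfold particle effect could understate it severalfold. BST-2 tethers particles, but free p24 can still escape and may dominate your parental sample. Treat six as a probable lower bound, since the particle effect could be twentyfold or more.

Save some of each supernatant, spin equal volumes at 23,000 g for three hours, and assay input, pellet and remaining liquid. Once the amounts in both fractions add up to the input, report knockout pellet p24 divided by parental pellet p24. Findings differ between laboratories, so check whether pelleting changes your ratio.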